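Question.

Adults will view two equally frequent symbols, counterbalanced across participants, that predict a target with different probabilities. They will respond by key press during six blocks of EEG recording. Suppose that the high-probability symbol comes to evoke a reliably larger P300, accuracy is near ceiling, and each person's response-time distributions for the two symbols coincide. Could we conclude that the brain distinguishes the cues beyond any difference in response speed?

Model answer. A signal attributed to learning may also depend on acting upon it, in which case it follows the action and misses learning that goes unused. The cue P300 can behave this way, probably because it grows on trials when people prepare and so respond quickly. Results vary between laboratories, so one normally checks by matching response times across cues and comparing fast with slow high-probability trials.

For speed to account for the effect, however, the high-probability average must contain a greater share of fast trials. Here the distributions coincide in every person, so the averages are already matched. Frequency and appearance are controlled too. The ordinary subtraction therefore stands, and we can report it, with its confidence interval, as support for cue sensitivity beyond response speed.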